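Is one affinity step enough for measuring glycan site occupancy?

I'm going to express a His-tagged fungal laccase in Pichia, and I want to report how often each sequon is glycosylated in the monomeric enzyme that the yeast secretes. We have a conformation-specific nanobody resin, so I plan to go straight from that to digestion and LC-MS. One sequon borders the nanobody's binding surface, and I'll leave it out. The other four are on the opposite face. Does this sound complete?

You could end up reporting "the yeast fills this site" when the number holds only for the enzyme that came off your resin. Dropping the nearby sequon doesn't remove that risk. With soluble BG505 HIV-1 Env trimer, capture on the antibody PGT145 gives occupancies more than 20% above those from tag capture plus size exclusion at a few sites, and some of those are at the other end of the molecule from the epitope.

I can't tell you whether a nanobody and a laccase will do the same, and you shouldn't use the Env figure as a correction. But your binder depends on conformation and your claim is about secreted protein, which is reason enough to check.

1. Clarify one harvest and divide it in two. Separate cultures would confuse culture differences with purification differences.
2. Purify one half on the nanobody resin.
3. Exchange the other half into a suitable binding buffer and capture it on Ni-NTA. Follow with size exclusion and keep the monomer peak, since the resin also collects any tagged aggregates and fragments.
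4. Digest and analyze both samples identically, with replicates to estimate measurement error. Occupancy is the occupied amount divided by the sum of the occupied and unoccupied amounts.
5. Compare each of the five sequons separately. Four matching sites can bury a discrepant fifth in an average.
6. If they all agree within error, use whichever route you like. If any differs, repeat the split on a fresh harvest.
7. If the gap returns, publish both numbers, each with its purification route.

Resist calling the nickel number the true one. It is a sensible estimate for the secreted enzyme, but it may have biases of its own. For your first culture, set aside half the supernatant for Ni-NTA before anything touches the nanobody.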